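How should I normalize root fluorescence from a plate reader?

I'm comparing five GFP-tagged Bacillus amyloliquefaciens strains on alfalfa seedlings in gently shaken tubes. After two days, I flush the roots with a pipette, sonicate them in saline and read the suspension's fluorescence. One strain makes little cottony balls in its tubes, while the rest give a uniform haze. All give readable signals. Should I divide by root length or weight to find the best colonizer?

The cottony balls matter more than the denominator. A strain that aggregates can wrap a root in bulky, fragile biofilm, and a pipette jet may remove most of it. A plate reader has the same blind spot as colony counting here, because both see only what reaches the sample. Flushing more thoroughly would increase the bias, and the pieces you discard may be good at settling on other roots.

Length is fine for normalization, but I would rerun the comparison this way.

1. Start at least twelve matched seedlings per strain, with some extras and uninoculated blanks. Allow 48 hours for colonization.
2. Lower each root slowly into fresh medium twice. Whatever still clings belongs in the sample.
3. Image the extras undisturbed and then rinsed, at identical settings, to find out whose biofilm falls away.
4. Take half of the main seedlings for an immediate reading.
5. Use the other half as donors. Each goes intact into a new tube containing fresh medium and one sterile seedling that you can tell apart from it. Supply no other bacteria. After 48 hours at around 90 rpm, rinse the recipient in the same way and collect its root.
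6. Sonicate each collected root in 1 mL saline, and verify by microscopy that the aggregates have separated.
7. Subtract the blank and convert fluorescence to cells/mL using a separate standard curve for each strain, since brightness can differ. Multiply by suspension volume and divide by root length in mm.
8. Build one ranking of mean log cells/mm for immediate readings and another for recipients.

Matching rankings settle the choice. With mismatched rankings and obvious biofilm loss, put more trust in the recipients, unless firm attachment is specifically what you want. Recipients lose material during rinsing too.

The basis for this advice is narrow, covering one Bacillus background in liquid culture, and there is no established multiplier for the loss. Let your own images show how much it matters.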